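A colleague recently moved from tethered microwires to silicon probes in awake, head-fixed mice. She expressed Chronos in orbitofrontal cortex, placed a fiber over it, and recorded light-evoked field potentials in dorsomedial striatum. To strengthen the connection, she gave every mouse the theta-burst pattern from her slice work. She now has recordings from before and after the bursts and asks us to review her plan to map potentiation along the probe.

Slice protocols change evoked responses in some awake preparations and do essentially nothing in others. With orbitofrontal stimulation, expect theta-burst or 5 Hz to leave dorsomedial striatal responses near control levels, and minutes of 60 Hz to depress them strongly. Her map could therefore show nothing but drift.

Before mapping, she should compare theta-burst with sessions containing only test pulses, recording 30 minutes on either side of induction. A third group receiving 60 Hz for five minutes would check that her probe can detect a change.

For each responsive channel, she should express peak-to-peak amplitude in one-minute bins as 100 × amplitude / mean baseline amplitude, then average within each mouse. Plasticity is the stimulated group's change minus the controls' change, with a confidence interval across mice. Treating neighboring channels as independent could make a trivial difference look convincing.

Evidence for this pathway is thin and results vary between labs, so her own comparison should decide whether there is any potentiation to map.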